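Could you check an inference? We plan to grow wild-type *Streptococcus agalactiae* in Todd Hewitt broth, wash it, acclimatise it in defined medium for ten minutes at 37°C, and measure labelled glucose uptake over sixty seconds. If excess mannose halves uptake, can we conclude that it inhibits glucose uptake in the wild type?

You are conditioning cells in a demanding medium before measuring them, which can let better-suited variants replace the original type. Similarly, dividing T cell cultures lose integrated HIV reporter copies, probably because cells expressing them are outgrown. In your species, one to three overnights in defined medium can enrich mutants of the fatty acid synthesis repressor FabT.

Such replacement needs generations of growth, however, and ten minutes is less than one doubling. Your cells are genetically the population that left Todd Hewitt, so this step calls for no *fabT* sequencing. Run the assay as planned. A reproducible halving would show that mannose inhibits wild-type glucose uptake under your conditions.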